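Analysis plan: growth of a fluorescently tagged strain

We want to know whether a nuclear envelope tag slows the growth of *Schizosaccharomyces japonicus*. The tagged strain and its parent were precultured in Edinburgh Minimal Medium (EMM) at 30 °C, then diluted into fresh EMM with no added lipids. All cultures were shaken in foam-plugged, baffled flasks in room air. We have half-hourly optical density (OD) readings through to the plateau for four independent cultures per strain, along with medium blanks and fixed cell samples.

We will compare doubling times by the usual exponential fit.

EMM needs a separate pilot when this yeast is grown without oxygen. It needs no added sterols then, and can approach aerobic rates in EMM at 37 °C, but results differ between laboratories for unknown reasons. Anyone planning such work should check EMM under their own conditions after an anaerobic preculture in it. Our flasks were shaken in air through foam plugs, so that uncertainty does not apply and the existing data are suitable.

The analysis will proceed as follows.

1. Subtract the medium blank from each reading, and correct for any dilution made before measurement.
2. Plot ln(OD) against time for each culture separately.
3. Select the straight portion, using the same rule for both strains. Exclude the lag, the approach to the plateau and any readings outside the instrument's linear range.
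4. Fit a line to obtain the slope μ. Inspect the residuals for curvature, which would suggest that the window extends beyond exponential growth.
5. Calculate each culture's doubling time as ln(2)/μ.
6. Report the mean for each strain and the difference between them, with a 95% Welch confidence interval. Each independent culture counts as one replicate, because successive readings from a flask are not independent.
7. Examine the fixed samples. If cell dimensions differ between strains or drift during the fitted window, confirm the comparison with cell counts.

An interval for tagged minus parental doubling time that lies wholly above zero will indicate that the tagged strain grows more slowly. If it includes zero, we will state the largest slowdown still compatible with the data. The conclusion will apply to aerobic EMM at 30 °C, and it requires no change of medium or additional passage.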